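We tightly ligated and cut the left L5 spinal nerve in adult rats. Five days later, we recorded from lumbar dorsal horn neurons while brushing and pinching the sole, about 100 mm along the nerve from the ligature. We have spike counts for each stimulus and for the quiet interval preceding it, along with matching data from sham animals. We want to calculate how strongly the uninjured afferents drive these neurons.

Start with how an evoked spike arises. Touch excites an ending in the skin, and a continuous axon carries the signal to the cord. Therefore:

Firing during touch ≈ background + drive from spared axons + drive from reconnected L5 axons.

The last term matters in long experiments. Cut L5 axons can grow around a tight ligature, conduct from the sciatic nerve by two weeks, and reach the paw by three to four. Assigning responses to spared fibers then requires testing or interrupting that route.

Whether the term exists depends on travel time. Taking 4 mm/day as an upper growth rate gives:

Earliest arrival ≈ 100 mm ÷ 4 mm/day = 25 days.

These recordings were made on day five, when axons could have advanced only about 20 mm. Even allowing for arrival several days ahead of the estimate, the L5 term is zero, leaving:

Spared drive ≈ firing during touch − background.

Convert the counts to rates, subtract each neuron's background, and compare ligated with sham rats as usual, accounting for neurons sampled from the same animal. The evoked responses arrive through spared afferents.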